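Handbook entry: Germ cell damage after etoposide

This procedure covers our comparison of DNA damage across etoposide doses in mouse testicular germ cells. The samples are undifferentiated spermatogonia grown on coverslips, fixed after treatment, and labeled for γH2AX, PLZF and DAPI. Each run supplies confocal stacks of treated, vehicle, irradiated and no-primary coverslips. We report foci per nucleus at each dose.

1. Select PLZF-positive cells, because cell identity determines how to score. Spermatids carry an acrosome that might bind the γH2AX antibody and inflate nuclear counts. Undifferentiated spermatogonia have none.

2. Take the complete DAPI area as the scoring region. Trimming its edge would discard real chromatin for no benefit.

3. Set one threshold using the vehicle and irradiated coverslips, so that all doses are judged alike. Inspect the no-primary coverslip for secondary antibody background.

4. Count foci through each stack, because projections can merge them. Average by independent culture, since cells sharing a dish are not separate replicates.

5. Back up a dose effect with a second γH2AX antibody and a comet assay, as γH2AX reports breaks indirectly.

6. Reassess before adapting this entry to spermatids. Acrosomal binding is unproven and reports conflict, so test for it with peanut agglutinin and exclude the acrosome only at stages where the signals coincide. No-primary and sex-body controls would miss it. Compare elongating cells at equal steps, because they normally contain γH2AX.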